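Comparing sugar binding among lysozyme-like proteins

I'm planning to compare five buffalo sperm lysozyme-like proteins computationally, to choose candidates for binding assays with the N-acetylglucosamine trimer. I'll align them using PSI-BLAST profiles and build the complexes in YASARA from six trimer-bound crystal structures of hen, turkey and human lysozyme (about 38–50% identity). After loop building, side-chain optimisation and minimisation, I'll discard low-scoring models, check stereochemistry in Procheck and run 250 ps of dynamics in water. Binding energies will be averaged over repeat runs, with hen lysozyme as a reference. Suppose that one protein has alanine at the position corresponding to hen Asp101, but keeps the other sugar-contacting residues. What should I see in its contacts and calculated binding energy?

Picture the trimer as it settles into your model. It inherits a crystal pose, normally in subsites A–C. In hen lysozyme, Asp101 hydrogen-bonds to the sugars in A and B, near the outer end of the cleft. With alanine there, those sugars meet a methyl group that cannot replace these bonds. The sugar in C still has its main anchors, the backbone at positions 59 and 107 and the nearby tryptophans, while the ring in B keeps its stacking partner at position 62.

I did wonder whether the cleft it encounters would reflect your templates more than the buffalo protein. To change the prediction, the alignment or loop would have to be wrong enough to put another hydrogen-bonding residue in Asp101's place. At 38–50% identity, in a compact, disulfide-stabilised fold with the other contacts conserved, a substantially different cleft is unlikely. Check for gaps near 101, but template choice should mostly affect the finer geometry.

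Once dynamics begins, water reaches the unpartnered sugar groups within picoseconds, and the outer ring can start to loosen. In 250 ps, the trimer has almost no chance to leave or shift register. You will therefore still be measuring the A–C complex, which suits this local comparison, although staying bound is no evidence of affinity. Water also partly compensates for the lost bonds, so the penalty should be modest.

You should see the Asp101 hydrogen bonds at A and B missing, a somewhat more mobile and hydrated outer sugar, and largely intact contacts at C. Calculated binding should be somewhat weaker than for hen lysozyme. My rough estimate of the real cost is 1 kcal/mol, though a force-field energy may exaggerate it and a docking score may barely resolve it. Check the sign, since YASARA commonly reports stronger binding as more positive. I would keep this protein as a plausible, probably weaker, binder for your assays.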